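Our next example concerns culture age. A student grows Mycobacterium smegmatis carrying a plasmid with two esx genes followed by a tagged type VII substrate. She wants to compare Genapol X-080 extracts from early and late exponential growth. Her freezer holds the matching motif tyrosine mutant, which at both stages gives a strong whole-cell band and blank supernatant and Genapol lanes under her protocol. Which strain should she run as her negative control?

Most people would reach for the motif mutant, and the flaw in that habit is that blocking release does not always block detergent extraction. If all you know is that the medium is empty, your supposed negative may still give a full extract band. With an upstream esx pair available, deleting that pair would then be your better first choice, although the evidence behind it is limited.

But look at what this student already knows. Her mutant makes the protein, and its Genapol lane is blank, with this host, this protocol and these growth stages. It has passed the very test that matters. She should use it, and she has no new plasmid to build.

So she harvests matched amounts of both strains at each stage and blots whole cells, supernatant, extract and extracted pellet. She includes a lysis marker, plus a native surface protein to show that extraction worked. Then she compares the extract signals against the mutant as planned. If she also wants to claim antibody accessibility, she stains intact bacteria.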